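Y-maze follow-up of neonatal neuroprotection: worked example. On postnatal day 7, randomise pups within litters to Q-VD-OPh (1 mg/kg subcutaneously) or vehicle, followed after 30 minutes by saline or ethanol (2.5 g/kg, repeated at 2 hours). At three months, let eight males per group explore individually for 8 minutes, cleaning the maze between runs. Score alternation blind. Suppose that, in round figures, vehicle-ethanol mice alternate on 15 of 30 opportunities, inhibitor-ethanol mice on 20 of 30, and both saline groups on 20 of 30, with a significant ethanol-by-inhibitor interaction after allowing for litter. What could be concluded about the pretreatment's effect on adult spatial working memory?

Let's start with what the scores mean. A mouse that leaves one arm and chooses randomly between the other two alternates half the time. Our vehicle-ethanol mice, at 15 of 30, are therefore at chance, while the other three groups are at about 67%, an ordinary score for healthy mice.

We should ask whether the neonatal treatments changed movement or willingness to explore. A sluggish mouse makes fewer choices and has longer to forget between them, while a hyperactive one may run the maze differently. To explain a gap of 17 percentage points, we would need a substantial difference in activity. Yet every group has about 30 opportunities, meaning about 32 arm entries in the same eight minutes. The amount and average pace of exploration match, so that explanation has little support. A turning habit could also affect alternation without changing entries, and we can check the recorded sequences, but nothing here suggests one, and it would have to bring the protected mice neatly to the control level.

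Could the inhibitor simply improve performance in any mouse? We would then expect the inhibitor-saline group to beat the vehicle-saline group, and 67% leaves room for that. They score the same, and the significant interaction supports a benefit that depends on ethanol exposure. This also makes biological sense, since the inhibitor was given just before the burst of apoptosis that ethanol causes at this age and will be long gone by testing.

We can conclude that Q-VD-OPh pretreatment protected adult males against the ethanol-induced deficit in spatial working memory, as measured by spontaneous alternation, with no apparent effect of its own. Performance was at the control level, although eight mice per group cannot exclude a small remaining deficit.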